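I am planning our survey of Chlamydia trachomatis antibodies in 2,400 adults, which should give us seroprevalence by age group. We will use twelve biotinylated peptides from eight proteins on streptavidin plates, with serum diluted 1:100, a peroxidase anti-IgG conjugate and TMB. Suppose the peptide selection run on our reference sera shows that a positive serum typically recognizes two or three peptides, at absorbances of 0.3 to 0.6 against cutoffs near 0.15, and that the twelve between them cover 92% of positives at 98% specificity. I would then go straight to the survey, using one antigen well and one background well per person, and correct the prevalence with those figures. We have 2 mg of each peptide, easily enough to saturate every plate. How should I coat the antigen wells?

Should I simply saturate each antigen well with all twelve peptides? One well per person requires a pool, but the peptides compete for a fixed number of streptavidin sites. Each would get roughly a twelfth of the surface, and adding more peptide cannot restore its share.

Would that matter? I take the selection figures to come from peptides tested individually. If signal scales with density, a serum recognizing two peptides at 0.3 would give 2 × 0.3/12 = 0.05, and one recognizing three at 0.6 would give 3 × 0.6/12 = 0.15. Typical positives could therefore fall at or below the present cutoff.

Could the pool do better than that? Yes, if antibody at 1:100 is limiting, sparse peptide may still capture much of it, and the signals would add. But lower density also weakens bivalent IgG binding, and nothing stated tells me which effect wins. Longer TMB development would amplify nonspecific signal too.

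Would the prevalence correction rescue me? No, because 92% and 98% describe twelve separate tests with their own cutoffs. Any sensitivity lost on pooling would bias prevalence downward, perhaps most in older people whose antibodies have waned, distorting the age profile.

So what would I do? I would coat high-capacity streptavidin plates with an equimolar premix whose total roughly matches the binding capacity, since a large excess could favor the faster binders, and give background wells biotin alone. Before the survey, I would run positive and negative reference sera, ideally ones not used for selection, in that exact two-well format to establish its own cutoff, sensitivity and specificity. If weak positives disappear, I would split the peptides into smaller pools and revalidate, accepting the extra wells.

I expect pooling to cost some sensitivity, although findings on small mixtures vary from lab to lab. I am unsure how much, but confident that the selection figures cannot be assumed to transfer.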